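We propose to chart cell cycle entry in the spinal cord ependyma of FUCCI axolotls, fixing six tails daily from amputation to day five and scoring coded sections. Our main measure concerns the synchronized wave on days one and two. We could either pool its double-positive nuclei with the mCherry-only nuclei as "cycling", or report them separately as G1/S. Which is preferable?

Review: Observer bias is the obvious concern, but the sections are coded. More interesting is that one colour combination would name one phase, which inflates a count whenever another population shares the combination. This reporter can be double-positive again at G2/M, although findings differ among laboratories. In unsynchronized tissue you should check with an EdU pulse spanning G2, scoring unlabelled double-positives as G1/S and labelled ones as G2/M.

Serious inflation, however, requires many cells to be nearing division. In the first two days of cord regeneration, the wave is only entering S phase, and nearly all its double-positive cells are at G1/S.

Take the second option, since pooling would blur the transition you want. Score that peak conventionally and plot it within your planned series, where it should accompany falling G0/G1 and precede rising S/G2.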